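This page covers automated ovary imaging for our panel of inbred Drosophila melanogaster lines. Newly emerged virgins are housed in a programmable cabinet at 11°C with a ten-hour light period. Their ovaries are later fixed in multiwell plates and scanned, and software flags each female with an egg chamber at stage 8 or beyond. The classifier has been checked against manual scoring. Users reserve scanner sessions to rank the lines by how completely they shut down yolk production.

1. Reserve scans for weeks 0, 1, 2, 3, 4, 6 and 9. Expect roughly half the females to be flagged at weeks 1–2, fewest around week 3, and half again by weeks 6–9 in unbroken cold.
2. Load four independent groups of ten per line and date, because vials vary.
3. Rank lines by their own minima, and report rebound separately. One late scan confuses shallow arrest with early resumption.
4. Inspect the images around each minimum and record its date. The expected schedule reflects one laboratory's experience and may shift between lines.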